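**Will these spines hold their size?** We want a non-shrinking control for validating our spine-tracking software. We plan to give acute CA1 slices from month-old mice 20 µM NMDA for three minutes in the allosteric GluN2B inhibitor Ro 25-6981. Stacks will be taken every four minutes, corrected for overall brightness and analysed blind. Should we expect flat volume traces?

**Best answer.** Most people would worry about bleaching, but your brightness correction deals with overall fading.

Look instead at the assumption that an inhibited protein is as good as gone. It can still act through whatever contacts remain. Catalytically dead polymerase, for example, may lengthen the DNA synthesis runs it was expected to shorten, possibly by holding the helicase steady.

Your receptors will pass less current but still bind NMDA. Expect roughly 15% volume loss, which you might wrongly blame on the software.

Shrinkage relies on agonist binding to GluN2B and needs no ion flow, so it persists even when Ro 25-6981 halves the current. Use the glutamate-site competitor conantokin-G at 2 µM, from 40 minutes before recording to the last stack. A loss of about 4% remains, so treat that as your GluN2B-blocked control, and omit NMDA for a no-change reference.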